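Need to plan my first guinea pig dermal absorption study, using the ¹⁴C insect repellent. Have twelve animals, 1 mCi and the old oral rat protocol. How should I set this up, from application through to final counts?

I'd run a mass balance study at one realistic dose, with four animals each terminated at 6, 24 and 120 hours, following OECD 427. Keep the rat protocol's sample processing, and get animal and radiation approvals for the dermal work.

- Acclimatize animals singly to flow-through glass metabolism cages, maintaining vitamin C. Clip backs a day ahead and exclude nicked skin.
- Check radiochemical purity, then apply about 10 to 20 µCi each in the intended formulation, at 10 µL/cm² over 10 cm² inside a glued ring. Count dose aliquots and applicator rinses to establish the delivered dose.
- Cover with a ventilated charcoal trap, since repellents evaporate and occlusion inflates absorption.
- Draw cage air through two isopropanol traps for volatiles, then two 1 N sodium hydroxide traps for CO₂, all on ice. Even if rats exhaled little, a new species and route may differ, and missed label biases absorption low.
- Wash all sites at six hours with mild soap and water, keep the swabs, and fit fresh covers.
- Collect urine, feces, cage rinses and trap fluids at 6, 12 and 24 hours, then daily.
- At termination, tape strip the site and collect that skin, surrounding skin, blood and carcass.
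- Count liquids directly, extract charcoal, covers, rings and swabs, and combust or solubilize solids. Use blanks and quench correction.

Absorbed dose is the sum of excreta, cage rinses, exhaled label, blood and carcass. Report site skin separately as potentially absorbable, and aim for 90 to 110% total recovery.

Rehearse application, trapping and washing on excised skin in an empty cage first, to find evaporative losses, which can mimic exhalation, before committing animals.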